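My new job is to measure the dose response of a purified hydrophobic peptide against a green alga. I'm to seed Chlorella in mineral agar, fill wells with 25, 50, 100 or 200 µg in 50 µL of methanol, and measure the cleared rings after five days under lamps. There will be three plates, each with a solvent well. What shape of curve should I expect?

I'd ordinarily sketch a rise and then a plateau. But all four doses are substantial, they span only eightfold, and the compound dislikes water. With substances like that, the curve can bend back down. I remember that an ethanolic plant extract can puncture intestinal cells when dilute and seem to spare them when concentrated, perhaps because its harmful ingredients drop out of the medium.

My lowest well is already at 0.5 mg/mL. The whole series could lie beyond a peak, giving shrinking rings or none, and I'd underrate the peptide.

I can't predict that for an alga, but with bacteria a hydrophobic peptide's zone really can crest at a few micrograms and be gone at tenfold more. The mechanism is unknown, so I'll have to find the shape by measurement. I'll extend the series down through 5, 0.5 and 0.05 µg, still in 50 µL, then fill in twofold steps around the best dose and at each edge of activity. Blanks will go on the graph with everything else, and I won't force a saturating curve through a decline.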